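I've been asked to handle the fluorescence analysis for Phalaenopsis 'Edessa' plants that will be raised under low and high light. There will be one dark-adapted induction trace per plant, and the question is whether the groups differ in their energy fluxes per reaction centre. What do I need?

The usual fluxes ignore PSII connectivity (excitation sharing), whose estimate runs higher in low-light 'Edessa'. Including it can invert differences or erase their significance, though it isn't certain to improve accuracy.

I'll read each trace at 50, 100 and 300 µs, 2 ms (FJ) and its peak (Fm). Then C = (WE−W)/[VJ×W×(1−WE)], where W = (F100−F50)/(FJ−F50), WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5) and VJ = (FJ−F50)/(Fm−F50).

I'll test the fluxes with and without multiplying by each trace's 1 + C, stand behind whatever holds both ways, and label the remainder model-dependent.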